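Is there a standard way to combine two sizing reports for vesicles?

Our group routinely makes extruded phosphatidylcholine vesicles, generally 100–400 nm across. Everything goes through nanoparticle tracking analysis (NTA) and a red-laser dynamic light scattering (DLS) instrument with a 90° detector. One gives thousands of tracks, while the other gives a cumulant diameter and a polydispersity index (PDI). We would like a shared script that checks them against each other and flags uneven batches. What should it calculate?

Build the script around two moments of the native, number-weighted NTA distribution. The most consequential design decision is to omit conversion to scattering intensity, however natural matching the weightings seems.

For diameter d and scattering vector q, the usual shell correction is d⁴[sin(qd/2)/(qd/2)]². On your setup it climbs to a maximum around 225 nm and drops to zero around 350 nm, so it probably behaves like a filter that passes the middle of the distribution. Expect the converted relative variance to undershoot PDI by roughly 40%, while the disagreement in mean size largely remains. A script applying the conventional 0.1 threshold would then pass some of the very batches you want flagged.

Have it do the following instead.

1. It should infer bin counts Nᵢ by iterative maximum likelihood, initialised with a uniform distribution. After each iteration, it calculates chi-squared between the predicted and observed histograms of mean squared displacement, exiting when the change is below 1%. Raw per-track sizes tend to overstate variance. Lognormal fits tend to understate it and should be rejected unless their likelihood is comparable.
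2. It should compute pᵢ = Nᵢ/ΣNᵢ, then the mean m = Σpᵢdᵢ, then the relative variance RV = Σpᵢ(dᵢ − m)²/m².
3. It should test m against the cumulant diameter. A shortfall of up to a fifth is ordinary, and one of 25–40% can occur with PDI approaching 0.3.
4. It should test RV against PDI. Differences of either sign up to 0.05 are ordinary, with an occasional 0.08.
5. It should print replicate values with their weightings and use both RV and PDI to assess uniformity. Bigger discrepancies should prompt an aggregate check and monodisperse bead runs on both instruments.

Those tolerances have a slim empirical basis, and matching widths need not be true widths. If you change the angle or particle type, or use moments of inverse diameter, evaluate both weightings against DLS over several preparations before setting a default.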